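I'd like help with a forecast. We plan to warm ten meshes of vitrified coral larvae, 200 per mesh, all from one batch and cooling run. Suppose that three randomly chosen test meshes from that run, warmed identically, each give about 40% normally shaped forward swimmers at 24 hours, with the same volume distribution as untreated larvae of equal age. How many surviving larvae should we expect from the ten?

One might fear that the test meshes are unrepresentative, but you will draw them at random from the same run. The subtler issue is turning a count of bodies into a count of original animals, which overestimates whenever living fragments are included. Vitrified coral larvae can apparently break into convincing little swimmers, so it is a fair question here.

Pieces must be smaller than the larva they came from, though, and enough of them to distort the count would pull the volume distribution down. In the case you describe, it matches the controls, which is the condition for taking each swimmer as one larva.

Go ahead with the ordinary calculation. Expect about 80 survivors per mesh, or roughly 800 in all, at 24 hours.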